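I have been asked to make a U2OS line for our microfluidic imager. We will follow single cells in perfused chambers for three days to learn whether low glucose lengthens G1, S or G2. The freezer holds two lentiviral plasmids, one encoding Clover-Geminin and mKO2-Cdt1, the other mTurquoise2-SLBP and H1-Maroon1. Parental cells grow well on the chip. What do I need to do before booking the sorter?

I should remove H1-Maroon1 before packaging anything. Its constant signal would make sorting easy, but stable lentiviral expression can slow U2OS proliferation, so even my full-glucose controls might run slow. It reports mitotic condensation, which nobody has asked about. The other three colors separate G1, S and G2.

After checking the map, I will excise it with EcoRI, gel-purify and religate the backbone, and sequence the junction. Everything left oscillates, so I need drug selection: neomycin resistance on the SLBP vector and hygromycin resistance on its partner. Then I can package each, transduce with both and select.

I will book the sorter for at least 48 hours after a split and collect along the cycling path on a Geminin-versus-SLBP plot. I must leave out the Geminin-low cells brightest for Cdt1 and SLBP. They are often quiescent or senescent and could fill my chambers with cells that never divide.

Evidence against the histone fusion is thin, and I don't know how large its effect is. I will compare my line's growth with parental cells before changing the glucose.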